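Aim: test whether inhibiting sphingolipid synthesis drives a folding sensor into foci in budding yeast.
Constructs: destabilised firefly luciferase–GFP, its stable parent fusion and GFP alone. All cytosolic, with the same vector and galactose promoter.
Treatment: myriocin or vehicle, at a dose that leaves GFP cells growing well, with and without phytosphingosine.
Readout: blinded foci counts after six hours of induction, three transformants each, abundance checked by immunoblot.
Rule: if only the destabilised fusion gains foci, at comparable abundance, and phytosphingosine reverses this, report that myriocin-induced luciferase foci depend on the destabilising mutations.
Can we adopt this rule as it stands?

Foci appearing only in the destabilised fusion could reflect a higher concentration of that protein, especially if myriocin altered galactose uptake or induction. The shared vector and promoter limit such differences, and the rule requires comparable abundance. Clustering driven by GFP, or by luciferase regardless of its stability, would appear in the two control constructs. Native firefly luciferase can enter peroxisomes and look punctate, but these fusions are all cytosolic. Any tendency of the mutant to aggregate without the drug is measured in vehicle, and blinding keeps expectation out of the counts.

Reversal could mislead if phytosphingosine simply reduced expression of the sensor, but the immunoblots would reveal that, and phytosphingosine with vehicle shows its effect on baseline foci. Because it enters the pathway downstream of the enzyme myriocin inhibits, rescue at similar abundance argues against an unrelated action of the drug. Wholesale collapse of the cells is unlikely at a dose that permits good growth. The foci might be regulated deposits rather than insoluble aggregates, but the proposed sentence does not specify their nature or how they form.

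If no construct gained foci, the dose might be too mild, six hours too short, or the misfolded protein cleared before it could gather. That would leave the broad question open, and the rule draws no conclusion from such a result. If both luciferase fusions gained foci, the rule would correctly withhold the claim.

The comparison with the stable parent isolates the destabilising mutations, and dependence on those mutations is all you propose to report. You can adopt the rule as it stands.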